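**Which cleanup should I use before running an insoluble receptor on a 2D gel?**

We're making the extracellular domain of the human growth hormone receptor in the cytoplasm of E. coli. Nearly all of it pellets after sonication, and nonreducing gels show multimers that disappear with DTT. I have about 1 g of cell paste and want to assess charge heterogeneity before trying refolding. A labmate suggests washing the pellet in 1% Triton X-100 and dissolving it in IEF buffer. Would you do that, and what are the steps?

**Accepted answer**

Yes, I would follow your labmate's suggestion.

The case for avoiding Triton involves disulfide-linked aggregates embedded in membranes, such as misfolded full-length receptors in yeast. There, detergent can make the aggregates grow and resist IEF buffer, possibly by exposing membrane-spanning segments. You are expressing only the extracellular domain, so your protein has no anchor. These are ordinary inclusion bodies, and disulfide-linked multimers alone are no reason to give up a useful wash.

1. Suspend the paste in about 10 mL of cold 50 mM Tris-HCl pH 8.0, 100 mM NaCl, 5 mM EDTA and 1 mM PMSF. Sonicate thoroughly on ice, because unbroken cells will contaminate the pellet.
2. Collect the inclusion bodies at 12,000 × g for 15 minutes at 4°C.
3. Disperse them completely in 10 mL of the same buffer with 1% Triton X-100. Mix for 10 minutes, spin as before, and repeat. These washes do most of the cleaning by removing lipids and many host membrane proteins.
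4. Rinse twice in 10 mM Tris-HCl pH 8.0, spinning each time, to remove detergent and salt. Drain well.
5. Take up a small portion in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Give it an hour of mixing at room temperature. The DTT breaks the links between chains. Avoid heating, because hot urea modifies proteins and shifts their charge.
6. Clarify at 16,000 × g for 45 minutes at 20°C, and save both fractions.
7. Boil any remaining solid in 4% SDS with DTT. Run equivalent proportions of it and the extract on SDS-PAGE to confirm that most of the protein dissolved.
8. Dilute the extract in the same IEF buffer to the load recommended for your strip, include 0.5% ampholytes, and focus.
9. Equilibrate the strip in SDS buffer with DTT and then with iodoacetamide. Run the second dimension, and blot it to confirm which spots are your domain.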